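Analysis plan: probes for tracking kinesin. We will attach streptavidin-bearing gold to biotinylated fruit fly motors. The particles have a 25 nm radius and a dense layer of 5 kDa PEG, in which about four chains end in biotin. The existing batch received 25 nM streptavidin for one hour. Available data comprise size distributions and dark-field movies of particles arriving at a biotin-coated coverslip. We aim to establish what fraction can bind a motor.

The primary outcome will be capture rate relative to a saturated reference. Protein excess and size will not count as evidence of loading. Dense PEG shields sparse biotin on equally long tethers, potentially lowering association to 10²–10³ M⁻¹s⁻¹, so most existing probes may be empty.

The reference will carry the same number of 5 kDa tethers in a 3 kDa background. Both coatings will be added slowly to stirred streptavidin at 25, 250 and 2,500 nM. The reference must plateau with concentration.

We will fit initial capture rates for washed samples at equal particle concentration and subtract blocked-coverslip rates. Only rates well below the transport limit will qualify.

Mean loading will be m = 4 × (rate/reference rate), and the fraction able to bind will be 1 − exp(−m). Both are upper estimates, since saturation may fill fewer than four sites. Proportionality between capture and protein count remains an assumption.

Motor experiments will use the shorter background. If matching lengths prove necessary, loading will start at micromolar concentration.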